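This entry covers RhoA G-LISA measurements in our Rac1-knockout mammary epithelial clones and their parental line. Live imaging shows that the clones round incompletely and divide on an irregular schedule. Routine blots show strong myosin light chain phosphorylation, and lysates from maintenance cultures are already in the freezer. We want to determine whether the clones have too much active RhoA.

A quick run on the frozen lysates could wrongly suggest that RhoA is normal. Losing Rac1 can raise its activity just before mitosis, and only a minority of cells are there at once. The measured ratio is roughly 1 + f(k − 1), where f is the affected fraction and k is its fold increase.

1. Pilot the blocks below in every line. Choose the shortest exposures giving similar DNA profiles without death, because unequal enrichment can mimic a genotype effect.
2. Seed for equal, subconfluent density at harvest, and keep serum constant. Both crowding and serum affect RhoA.
3. Schedule three conditions to end together. Use about 9 µM RO-3306 for 16–20 hours to obtain G2 cells, the most important sample. For G1/S, apply 2 mM thymidine for 16–18 hours, release for 8–9 hours, and block again. Keep a vehicle-treated asynchronous culture as the reference.
4. Lyse rapidly on ice the moment the block ends. Rac1-null cells can enter mitosis within roughly a quarter of an hour of washout, ahead of controls, so waiting compares different phases. Do not substitute nocodazole, which traps cells in mitosis, where these mutants tend to die.
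5. Equalize protein and compare genotypes within each condition, so that drug exposure is matched. Perform at least three independent experiments.
6. Verify the fractions by blotting for cyclin E (G1/S), cyclin B1 (G2), phospho-histone H3 (low in G2) and cleaved caspase 3 (death). Add total RhoA to separate abundance from activation, and phosphorylated over total myosin light chain to follow the downstream response.
7. Try rescuing rounding with Y-27632 or 5 µM blebbistatin to test causality. Repeat without synchronization, since arrest can itself shift signaling. The G2 pattern has little support across cell types, so judge our clones from all three conditions.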